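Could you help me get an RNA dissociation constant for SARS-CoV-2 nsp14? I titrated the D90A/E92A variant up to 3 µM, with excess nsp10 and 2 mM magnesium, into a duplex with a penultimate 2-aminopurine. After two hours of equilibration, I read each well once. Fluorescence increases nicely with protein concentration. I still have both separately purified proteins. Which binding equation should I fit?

First establish that the RNA survived. Released 2-aminopurine is over tenfold brighter than the incorporated reporter, so slight digestion could pass for binding. Whether your variant is fully inactive is disputed. There is limited evidence of nsp10-dependent activity with this reporter, while other laboratories see none by FRET or gels, and nobody knows why. Abundant protein and two hours would magnify any activity in your batch.

Repeat your highest concentration as a continuous read for the full incubation. Include RNA without protein, nsp10 alone, mutant alone, and the mixture, keeping concentrations matched. Watch for a delayed climb, because your reporter needs two excisions. Estimate conversion as (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter, and confirm cleavage on a gel.

Cleavage that requires both proteins supports intrinsic catalysis, though it cannot exclude wild-type carryover. Comparable cleavage by either alone suggests contaminating RNase. Both outcomes invalidate a simple binding fit. Fit a dissociation constant only under conditions where you detect no cleavage.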